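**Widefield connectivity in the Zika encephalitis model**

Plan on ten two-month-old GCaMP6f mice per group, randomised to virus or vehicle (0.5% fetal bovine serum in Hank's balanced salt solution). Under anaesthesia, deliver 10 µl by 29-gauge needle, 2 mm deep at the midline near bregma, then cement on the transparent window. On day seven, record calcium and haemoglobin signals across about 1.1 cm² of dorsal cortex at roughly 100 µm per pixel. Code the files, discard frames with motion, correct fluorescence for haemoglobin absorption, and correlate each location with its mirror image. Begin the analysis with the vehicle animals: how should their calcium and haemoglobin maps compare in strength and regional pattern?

Let's start with what makes mirror-image pixels correlate. Callosal connections and shared subcortical drive synchronise the hemispheres. GCaMP6f reports that activity fairly directly, while haemoglobin follows through a slower, spatially broader vascular response. We therefore have two views of largely the same network.

Now we draw the needle going in. At the midline near bregma, 2 mm is deep enough to cross the corpus callosum, so could we have disconnected our controls? A 29-gauge needle is about a third of a millimetre wide, whereas the callosum runs for several millimetres from front to back. Flattening the map would take something approaching a transection. The 10 µl bolus is substantial, but much of it should disperse through the cerebrospinal fluid or reflux, and we image a week later. We might see a local dip in medial motor or cingulate cortex, but most crossing fibres should survive.

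We also pass close to the superior sagittal sinus. Blood under the window could dim fluorescence and distort the haemoglobin estimates. To change the group pattern, though, bleeding would have to cover much of the cortex in several mice, which is unlikely and would be obvious in the raw images.

So we should expect strong, positive bilateral connectivity in the vehicle animals, with broadly matching regional patterns in both signals. Somatosensory, motor and retrosplenial areas should stand out, with visual cortex also correlated and weaker values towards the window edges. Calcium will probably give somewhat higher correlations and sharper boundaries, while haemoglobin will look more diffuse and show more influence from large vessels. The exact gap depends on frequency band and global signal removal, since slow haemodynamics provide fewer independent samples and carry systemic fluctuations. Any injection effect should be a small local blemish on an otherwise normal baseline.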